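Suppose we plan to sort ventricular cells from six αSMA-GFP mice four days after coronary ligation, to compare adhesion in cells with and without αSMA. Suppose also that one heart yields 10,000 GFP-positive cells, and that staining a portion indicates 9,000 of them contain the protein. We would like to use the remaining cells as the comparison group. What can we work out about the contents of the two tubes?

Each cell has a protein state and a reporter state, but the sorter sees only the latter. Let A count cells with both GFP and αSMA, B those with GFP alone, and C those with αSMA alone.

Staining the positive tube gives purity, P = A/(A + B), here 0.9. C appears nowhere in this expression, so no value of P can clear the negative tube.

For that we need capture, K = A/(A + C). Rearranging gives C = A(1 − K)/K.

In these hearts at day 4, about four in five αSMA-positive cells lack GFP, so K is near 0.2 and C is about 4A. Our supposed 9,000 collected cells would leave roughly 36,000 αSMA-positive cells in the comparison tube.

C becomes small relative to A only as K approaches one. By day 10, both capture and purity are high. We therefore give up the early time point and sort at day 10, excluding dead cells with 7AAD and setting background with uninjured fibroblasts. We stain a sample of the negative tube, expecting little αSMA, and on that result use it as the comparator.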